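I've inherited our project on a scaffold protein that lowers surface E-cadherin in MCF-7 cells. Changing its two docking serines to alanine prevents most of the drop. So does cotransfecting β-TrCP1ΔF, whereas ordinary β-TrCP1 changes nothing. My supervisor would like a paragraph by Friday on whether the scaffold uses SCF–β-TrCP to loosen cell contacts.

What have we actually disturbed? The alanines wreck the docking site, and ΔF sits on it. A different binding partner could be lost both times. Ordinary β-TrCP1 might simply occupy the site less persistently, so its harmlessness settles nothing. Friday's paragraph will say that the effect needs the motif and is blocked by a fragment that binds it.

To go further, I need cells lacking both β-TrCP1 and β-TrCP2, plus an add-back line. Those and the parental cells will each receive vector, scaffold or alanine mutant. I'll divide surface E-cadherin by each line's own vector value, and measure adhesion and total E-cadherin separately.

The gap between scaffold and mutant is what counts. If it closes in the knockout and reopens with add-back, the motif works through the ligase. A remaining gap suggests it also does something else.

An siRNA shortcut couldn't establish independence, because a little surviving receptor may be enough. Reports conflict even for the one protein behind this caution, so I need the answer from MCF-7 cells themselves.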